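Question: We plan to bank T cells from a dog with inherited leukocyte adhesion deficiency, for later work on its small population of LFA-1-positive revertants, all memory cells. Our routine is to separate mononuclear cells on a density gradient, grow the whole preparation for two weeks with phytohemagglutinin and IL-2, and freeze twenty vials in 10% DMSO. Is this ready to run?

Best answer: Everything you store will have passed through a growth step. Such a step fills the flask with the descendants of good dividers, and a rare population that lags can drop out of sight.

In humans lacking the αL chain of LFA-1, a related but distinct defect, limited evidence shows that memory revertants can fail to proliferate with phytohemagglutinin or CD3/CD28 while deficient cells expand normally, leaving lines with no detectable LFA-1. For dogs this is only a suspicion, but you could end up with twenty vials nearly empty of the cells you want.

Change the plan so that revertant work relies on uncultured blood. Stain it, sort positive and negative cells for sequencing, and freeze a share unstimulated. Then run a small division-dye assay with cell counts, gating positives and negatives separately and comparing matching memory subsets, including a healthy dog's. That should show whether the revertants keep pace. If they don't divide, stay with uncultured cells, because sorting before culture is unlikely to rescue them.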